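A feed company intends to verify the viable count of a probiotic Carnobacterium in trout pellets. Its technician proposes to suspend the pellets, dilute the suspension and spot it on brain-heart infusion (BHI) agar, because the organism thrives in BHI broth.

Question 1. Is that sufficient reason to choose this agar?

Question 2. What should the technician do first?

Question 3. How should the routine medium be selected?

Answer 1. Matching agar to broth is customary, but liquid growth doesn't ensure countable colonies. Edwardsiella ictaluri CIP 81.96 thrives in BHI broth yet forms patches on BHI agar, which added catalase corrects. Carnobacterium may or may not behave similarly, but patches would prevent verification.

Answer 2. Spot one pellet dilution series on equally dried plates from one batch, with and without 100 U/mL bovine liver catalase. Read them overnight and at 48 hours.

Answer 3. Choose catalase if separation or counts improve. If both give equally many separate colonies, choose plain agar.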